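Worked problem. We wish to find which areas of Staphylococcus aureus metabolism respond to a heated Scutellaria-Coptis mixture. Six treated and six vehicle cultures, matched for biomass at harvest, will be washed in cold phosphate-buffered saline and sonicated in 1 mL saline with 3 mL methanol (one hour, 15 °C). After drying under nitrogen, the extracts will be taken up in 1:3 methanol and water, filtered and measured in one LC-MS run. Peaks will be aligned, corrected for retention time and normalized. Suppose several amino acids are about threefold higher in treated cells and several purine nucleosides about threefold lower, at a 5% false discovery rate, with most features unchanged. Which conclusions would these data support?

Washing followed by methanol extraction works best on cells that stay intact during the wash, open readily in solvent and change little in between. Staphylococcus aureus has a thick wall that resists sonication, so a treatment that weakened it could raise apparent metabolite levels through better extraction. However, roughly 75% methanol disrupts the membrane, and small metabolites pass through peptidoglycan without the wall being broken. A threefold difference in extraction or leakage should also move many features together. Normalization could hide a uniform shift, but would not readily produce opposing changes in two classes of small polar molecules against a stable majority.

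Bacterial metabolism is also fast, and a cold saline wash does not stop it instantly. Nucleotides can break down to nucleosides during handling, although the methanol should suppress most enzyme activity during the hour at 15 °C. This would matter greatly for ATP or energy charge. To create the observed contrast, turnover would have to differ severalfold between identically handled, biomass-matched groups, which is less likely than a real difference in their pools and would itself suggest altered purine handling.

Assuming sound peak identification, the data support the conclusion that amino acid and purine metabolism respond to the mixture, with larger relative pools of those amino acids and smaller pools of those nucleosides. They do not establish the direction of flux, since amino acids can accumulate through greater supply or slower protein synthesis. Nor do they identify a direct target or separate a specific action from a response to slowed growth.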